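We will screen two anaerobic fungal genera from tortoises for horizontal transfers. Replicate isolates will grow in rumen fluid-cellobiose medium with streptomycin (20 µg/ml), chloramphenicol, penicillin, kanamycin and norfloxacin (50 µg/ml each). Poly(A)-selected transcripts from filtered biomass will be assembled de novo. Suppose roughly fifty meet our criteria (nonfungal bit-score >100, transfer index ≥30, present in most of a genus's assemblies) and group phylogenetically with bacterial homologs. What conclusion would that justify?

My first question is whether these transcripts belong to the fungi, because a bacterial contaminant would also pass the bit-score and transfer-index thresholds and group with bacteria in a tree. To explain much of the list, though, it would have to persist through five antibiotics targeting cell wall synthesis, translation and DNA replication, stay with the filtered biomass, carry through poly(A) selection at enough depth to assemble, and supply the same genes in most isolates of a genus. No single barrier is perfect, but together they make that unlikely for more than an occasional candidate.

I also think about methanogens, which associate closely with anaerobic fungi and tolerate several of these drugs. Chloramphenicol inhibits many of them, however, their messages lack long poly(A) tails, and their sequences would mostly group with archaea. The rumen fluid is shared across cultures, so it could in principle create recurring contaminants, but normally clarified and sterilized fluid should contribute very little intact RNA beside that from growing fungi.

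Next I wonder whether these could be ancient eukaryotic genes lost from other fungi. That might account for a few poorly resolved trees. For a sequence nested among bacterial homologs and matching them much better than any fungal gene, it would require many independent losses, and transfer is the simpler explanation, especially in organisms living among dense gut bacteria.

I would conclude that these two genera carry and express roughly fifty genes, once redundant transcripts are collapsed, that were probably acquired horizontally from bacteria. That need not mean fifty separate events or acquisition within tortoises, since genes can duplicate after transfer or be inherited from an earlier fungal ancestor. The count also covers only genes expressed in this medium. Finding them beside fungal genes in a genome would confirm individual cases, but the overall reading is justified.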